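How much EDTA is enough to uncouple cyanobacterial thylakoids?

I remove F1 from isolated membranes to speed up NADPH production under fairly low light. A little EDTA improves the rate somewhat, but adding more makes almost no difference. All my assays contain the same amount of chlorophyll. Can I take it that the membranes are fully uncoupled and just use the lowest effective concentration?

No, a flat response does not establish full uncoupling. EDTA also takes off the phycobilisomes that gather your light. As proton backpressure falls, so does excitation, and you stall at about a third above baseline when roughly twice baseline may be available.

The fix is to strip hard and reattach purified antennae. Use 10 mM EDTA for an hour at 4 °C, sonicate on ice, and wash twice with buffer in which 10 mM MgCl₂ replaces the EDTA. Bring the membranes to 5 µg chlorophyll/mL with phycobilisomes equivalent to about 18 µg/mL phycocyanin and 9 µg/mL allophycocyanin. Hold them at room temperature, away from light, for 20 minutes, then spin down and resuspend. Reconstitute your unstripped control too, and titrate the antennae upward until activity is constant.

To test uncoupling, give that control 2 mM ADP and 5 µM FCCP. If your stripped sample remains well behind it, look for leftover F1 or membrane damage. This check matters because the expected gains come from a single strain and intensity. Antenna loss should matter less in saturating light.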